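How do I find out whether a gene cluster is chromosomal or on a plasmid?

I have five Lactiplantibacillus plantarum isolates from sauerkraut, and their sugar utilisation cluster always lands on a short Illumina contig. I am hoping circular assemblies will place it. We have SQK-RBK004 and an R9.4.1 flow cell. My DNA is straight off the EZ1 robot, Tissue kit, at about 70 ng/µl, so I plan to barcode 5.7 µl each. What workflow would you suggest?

Assemble with Flye, search the assembly for your cluster, and see which circular molecule carries it. That depends on a good library, though, so change your 5.7 µl first.

Your DNA brings EZ1 elution buffer into the transposase reaction, and more than 2 µl is reported to inhibit the preparation. Sodium azide is the suspect. Chasing 400 ng could leave you with too few reads and the same unplaced contig.

Use 2 µl of extract and 5.5 µl of nuclease-free water. That gives you 140 ng, and around 125 ng can be enough for a closed chromosome, so you can skip cleanup.

Collect at least 50× per isolate. Closure becomes doubtful below about 30×, or with a read N50 under roughly 3 kb. If Flye leaves the chromosome open, try another assembler before assigning the cluster, bearing in mind that long repeats can also prevent closure.

The volume limit has little evidence behind it. You can check it on your spare barcodes by running one extract at several volumes beside a bead-cleaned aliquot.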